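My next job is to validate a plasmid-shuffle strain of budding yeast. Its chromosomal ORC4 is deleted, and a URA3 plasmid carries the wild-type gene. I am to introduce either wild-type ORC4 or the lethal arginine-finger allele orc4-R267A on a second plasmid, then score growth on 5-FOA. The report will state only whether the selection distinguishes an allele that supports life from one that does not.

This allele makes me pause, because its protein has two defects. Besides blocking hydrolysis by the origin recognition complex, it removes the roughly sevenfold ATP stimulation of origin binding in gel shifts. If I were asking whether binding requires hydrolysis, it would give me a false yes. I would use purified wild type with ATPγS, leaving out Cdc6 and Mcm2–7 because the analogue inhibits those too.

But I am making no claim about why the cells die. I only need an allele that cannot keep them alive, and it makes no difference which defect is responsible.

So I will select transformants, grow them with uracil to allow loss of the covering plasmid, and spot matched dilutions on plates with and without 5-FOA. An empty vector will go alongside. All should grow without the drug, while only the wild-type construct should support robust growth with it.

I will keep orc4-R267A as the lethal control and run the shuffle as requested.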